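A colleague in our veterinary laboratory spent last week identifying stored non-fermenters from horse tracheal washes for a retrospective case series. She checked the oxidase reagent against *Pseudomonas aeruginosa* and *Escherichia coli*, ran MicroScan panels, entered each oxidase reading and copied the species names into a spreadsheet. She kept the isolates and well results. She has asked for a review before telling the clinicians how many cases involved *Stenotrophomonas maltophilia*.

Each name in the spreadsheet comes from a biotype code that combines the well reactions with the oxidase result she typed. For *S. maltophilia*, that result can depend on whose reagent is used, and a positive can be enough to return a different non-fermenter. Her controls show that the reagent handles obvious cases, but they leave this species untested. Her count could be low, with the missing cases filed under other names.

I recommend that she first get another manufacturer's product and about a dozen independently confirmed *S. maltophilia* from outside the series. Using several matters because any single strain may agree on both products. She should test them and her controls side by side, from the same overnight blood agar plates, timing each product as directed.

The preferred product is the one that finds *S. maltophilia* negative while still detecting the positive control. She should make it the deciding test before reopening the spreadsheet, and store any isolate with conflicting readings for checking later lots.

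If her original reagent gives unexpected positives, every horse isolate it called positive needs testing with the second product. Using the original again would reproduce any bias. She should write down both readings and leave doubly confirmed positives alone, as the species includes truly positive strains. An expected or reference identity is never grounds for changing an entry.

Where the entry changes, she can recalculate the biotype from the saved wells before considering new panels. The same check applies to any non-fermenter known to be misidentified. Reaching an independently confirmed identity at 85% probability or above points to oxidase as the cause.

Her write-up should give products, lots and counts before and after retesting. Where reference identities exist, it should also give both accuracies and separate oxidase errors from panel errors.

Her original count may hold. These unvalidated precautions rest on little evidence, and her own disagreement rate will be the best guide.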